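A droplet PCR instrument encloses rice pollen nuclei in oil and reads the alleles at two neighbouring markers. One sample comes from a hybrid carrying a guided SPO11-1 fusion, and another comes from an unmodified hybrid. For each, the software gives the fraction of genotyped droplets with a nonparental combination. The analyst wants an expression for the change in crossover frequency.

A recombinant call arises from a crossover or a mistyping. Both are rare, so their rates approximately add: control C = r + e and test T = Fr + e, where F is the fold change. If e equals r, T/C shrinks to (F + 1)/2.

Mixed parental pollen has r = 0, so running it alongside measures e. Hence F = (T − e)/(C − e).

Stimulation also requires a functional fusion, so use genomic SPO11-1, since cDNA can fail, and confirm null-mutant rescue. Findings elsewhere are mixed, so recheck F in progeny.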